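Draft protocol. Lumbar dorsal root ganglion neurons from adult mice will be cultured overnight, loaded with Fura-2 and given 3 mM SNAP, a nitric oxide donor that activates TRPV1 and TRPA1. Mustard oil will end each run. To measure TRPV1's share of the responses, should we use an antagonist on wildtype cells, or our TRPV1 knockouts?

Comments. The second option assumes that only the deleted part stops working. Removed parts often support something else, whose failure is then misread. Trimming a predicted secretion signal from a fungal protein, for example, can abolish its recognition by a plant receptor, possibly because the trimmed residues also stabilise it.

Here the unintended casualty would be TRPA1, and you would overstate TRPV1's share. Deleting TRPV1 can nearly erase slow, TRPA1-mediated SNAP responses that acute blockade largely spares, even while mustard oil works. Choose the antagonist, but check the knockouts too, since evidence is thin and labs using other agonists see no such collapse.

1. Start 1 µM BCTC, the TRPV1 antagonist, three minutes before five minutes of SNAP.
2. Pilot untreated wildtype and knockout cells alongside, scoring amplitudes and counts, with fast and slow onsets divided near one minute.
3. If only deletion removes slow responses, try restoring them with ten minutes of 100 µM forskolin and 50 µM m-3M3FBS.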